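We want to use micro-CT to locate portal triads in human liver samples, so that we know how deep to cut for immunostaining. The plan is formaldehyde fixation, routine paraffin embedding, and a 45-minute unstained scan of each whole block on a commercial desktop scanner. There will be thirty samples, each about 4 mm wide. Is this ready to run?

You're relying on seeing internal boundaries after filling the gaps between them. The closer a filler comes to the specimen's density, the more easily noise swamps those boundaries, and desktop sources supply few photons. Wax probably has this effect in liver. You could see each sample's outline, miss its smaller triads, and cut straight past them.

Reports from different labs conflict, with some reaching cellular detail in paraffin, so check before embedding all thirty. Scan a narrow core for hours, with drift correction and phase retrieval. Then section it and see whether the triads on the slides appear in the volume.

If they don't, freeze-dry fixed, unstained pieces, after acidifying, washing out salts, dehydrating in ethanol and snap-freezing. Scan in a dry, closed, thin-walled holder, keeping glue out of the pores. Triads should then stand out, and you can rehydrate and embed afterwards. On limited evidence, H&E, HepPar-1 and collagen IV staining survive, but test each antibody against conventionally processed tissue. Pieces can shrink to two-thirds of their length and deform again during embedding, so find your cutting level by vessel landmarks, whose arrangement is largely preserved.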